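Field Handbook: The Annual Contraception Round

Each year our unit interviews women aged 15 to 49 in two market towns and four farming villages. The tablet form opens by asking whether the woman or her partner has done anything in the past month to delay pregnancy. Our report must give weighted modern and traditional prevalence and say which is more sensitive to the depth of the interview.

1. Classify methods before fieldwork, treating withdrawal and periodic abstinence as traditional, so that results cannot shape definitions.

2. Describe every unvolunteered method to every woman, asking about the same month. Never skip implants or injectables. Much modern use goes unspoken, and reports of these two can double at some sites.

3. Preserve her first answer separately, because it is the baseline.

4. Find the weighted changes in modern-only (ΔM), traditional-only (ΔT) and concurrent use (ΔC). To catch coding errors, verify that they sum to the drop in nonuse.

5. Compare the modern gain, ΔM + ΔC, with ΔT for most-effective-method coding and with ΔT + ΔC for any-use coding. Give both in percentage points, because the rule can change the ranking. Modern gains should lead under the first and can hold their own under the second.

6. Follow up sharp increases with interviewer comparisons and insertion or injection dates, because prompted reports may be overstated.

7. Pilot in both towns and villages, because other groups have had mixed results and our sites may differ.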